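After a whole night in a dialysis bag, a shortened helicase can still unwind DNA without being given ATP. You might think it needs no fuel. More probably, it has held on to nucleotide all the way from the cell.

Now ask AlphaFold 3 for a receptor with no signalling partner. It may push the receptor's floppy tail into the partner's binding cavity, probably biasing it open. In tube and computer alike, leaving something out doesn't guarantee that its place is vacant.

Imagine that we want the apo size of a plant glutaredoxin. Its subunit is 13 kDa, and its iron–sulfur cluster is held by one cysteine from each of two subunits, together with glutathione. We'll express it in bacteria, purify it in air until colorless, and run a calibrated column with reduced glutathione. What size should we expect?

Once again we have omitted a ligand without excluding replacements, so the bound shape may persist. A colorless metal could travel through purification like the nucleotide, and impersonate the proper partner like the tail. We might see 26 kDa even if the apo protein is 13, and wrongly announce a preformed dimer. The evidence comes from a different protein, so this is something to test.

We can't delete a metal from an input file, and we shouldn't trust dialysis to release it. Before calling any as-purified size the apo size, try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Compare treated and untreated protein at equal concentrations. Next, size a properly folded mutant with alanine replacing the bridging cysteine. Last, remove chelator and rebuild the cluster anaerobically with glutathione present. If the cluster drives pairing, stripped monomer should form colored dimer while the mutant stays single.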